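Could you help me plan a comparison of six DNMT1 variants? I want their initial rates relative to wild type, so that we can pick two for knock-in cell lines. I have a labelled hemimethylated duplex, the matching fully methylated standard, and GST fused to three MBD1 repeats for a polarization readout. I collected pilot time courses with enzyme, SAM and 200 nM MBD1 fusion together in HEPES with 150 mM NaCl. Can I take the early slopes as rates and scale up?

Please set those slopes aside. At 150 mM NaCl, your tandem reader is expected to bind substrate about as well as product, so an active variant could look dead. The likely cause is nonspecific electrostatic binding. You will probably need about 400 mM NaCl and 1.5 µM reader, though other groups' findings are mixed, so establish this on your own duplex first.

1. Prepare each probe separately at 10–20 nM in 20 mM HEPES, pH 7.4, with 0.5 mM EDTA and 0.5 mM DTT.

2. Titrate reader against both at 150, 300, 400 and 500 mM NaCl. Go up to several micromolar. Salt weakens binding, so stopping at 200 nM could hide the useful range. This step matters most.

3. Fit the two dissociation constants. Pick a salt concentration where Kweak/Ktight is large and the product still approaches saturation, then use reader near √(Kweak × Ktight).

4. Mix standards containing 0–100% product at constant total DNA. Read them after 10–15 minutes and confirm linearity.

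5. Run the enzyme time courses with SAM and 20–40 nM substrate, leaving out both reader and NaCl. Salt inhibits DNMT1, so reaction and detection need separate buffers.

6. At each time point, add an equal volume containing twice the final reader and salt concentrations. For the suggested conditions, that is 3 µM reader in 800 mM NaCl. This stops the reaction, makes the reader selective and releases DNA from DNMT1. Without that release, differences in your variants' DNA binding could pass for differences in activity.

7. Wait 10–15 minutes, read, and convert polarization to product with your standards. Fit the early linear region, divide by enzyme concentration and normalize to wild type.

Choose your knock-ins from those rates. I would not count on competitor DNA to rescue the original buffer, because that alternative has not been tested.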